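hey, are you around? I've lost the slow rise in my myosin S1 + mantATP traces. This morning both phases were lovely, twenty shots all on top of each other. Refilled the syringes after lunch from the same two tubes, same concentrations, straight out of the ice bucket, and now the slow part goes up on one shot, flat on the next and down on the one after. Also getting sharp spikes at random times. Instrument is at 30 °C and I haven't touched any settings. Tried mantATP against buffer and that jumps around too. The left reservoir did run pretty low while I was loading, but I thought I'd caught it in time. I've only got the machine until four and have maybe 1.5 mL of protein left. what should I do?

It's most likely air drawn in when the left reservoir ran low. Bubbles give random spikes and wandering baselines, and since mantATP against buffer jumps too, your protein is probably fine. Loading ice-cold solutions into a 30 °C instrument may be adding to it, because they release gas as they warm and temperature differences cause slow drifts.

Stop shooting protein, recover what's in the syringe and put it on ice. Fill both sides with buffer at 30 °C, degassed if you can do that in ten minutes. With the valves on load, work the plungers back and forth until no more bubbles appear, especially on the left. Check that the fittings are snug, push several syringefuls through the cell, and empty any air from the stop syringe.

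Then shoot warmed mantATP against buffer on your usual time base. You want five flat, overlapping traces before using any S1. If spikes persist, there's probably still trapped air, so flush with 20% ethanol if the instrument allows it, then plenty of water and buffer. If the spikes go but the drift stays, wait five minutes and check that the bath is circulating. Drift after that suggests a leaking valve, so look for drips or a creeping plunger and fetch whoever looks after the machine.

Once the control is clean, spin the S1 for five minutes, warm only what you need, and load slowly with the reservoirs topped up. Give it five minutes in the syringes, discard the priming shots and compare three traces with this morning's. If they match, do your most important conditions first, with five or so shots each.

If the control still isn't clean by about three, keep the S1 on ice and book another slot. It will usually keep for a few days, and this morning's data still stand.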